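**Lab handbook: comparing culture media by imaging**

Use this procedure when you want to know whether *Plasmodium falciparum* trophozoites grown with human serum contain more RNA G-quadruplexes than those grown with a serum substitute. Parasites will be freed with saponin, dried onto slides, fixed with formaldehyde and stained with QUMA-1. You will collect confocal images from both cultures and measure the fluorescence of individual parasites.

1. Prepare three permeabilised slides per medium. Much of the dye's signal in these parasites looks nuclear and is DNase-sensitive, so a single slide's brightness overstates RNA.
2. Incubate for 1 h at 37°C with 0.12 U/µl DNase, with 5 U RNase A plus 20 U RNase T1, or with buffer alone, to reveal what the signal depends on.

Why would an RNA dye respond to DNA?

The reason is unknown. DNA quadruplexes, especially at telomeres, might outshine sparse RNA ones, or the preparation or dye concentration might allow binding to ordinary DNA. Either way, the controls are the same.

3. Wash three times in PBS, 5 min each, adding 1 µM QUMA-1 and 2 µg/ml DAPI to the last. Rinse in RNase-free water. DAPI locates nuclei and confirms DNA digestion.
4. Image matched stages at identical settings so that intensities are comparable.
5. Apply no correction factor, because the evidence is limited and qualitative. Compare the media using only RNase-sensitive, DNase-resistant signal, and call it candidate RNA quadruplexes, since digestion cannot prove structure.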